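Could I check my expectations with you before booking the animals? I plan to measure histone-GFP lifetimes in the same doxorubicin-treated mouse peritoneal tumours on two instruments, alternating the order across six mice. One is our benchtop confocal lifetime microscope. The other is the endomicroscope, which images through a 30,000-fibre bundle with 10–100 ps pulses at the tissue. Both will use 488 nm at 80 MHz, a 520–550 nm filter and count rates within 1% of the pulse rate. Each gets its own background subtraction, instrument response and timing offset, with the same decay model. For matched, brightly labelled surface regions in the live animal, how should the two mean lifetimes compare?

They should agree closely, with any difference small compared with the variation between tumour regions. My first thought is the bundle, since it adds delay, pulse broadening and some fluorescence of its own. But 10–100 ps is short against a GFP lifetime of roughly 2–2.5 ns, your separate instrument responses and offsets account for the timing, and subtracted fibre background will matter little in bright regions. Pile-up is negligible at 1%. Any doxorubicin emission or incomplete decay between pulses affects both alike, given the same excitation, filter and model. Alternating the order also balances bleaching and changing drug levels, so I would go ahead with the paired comparison.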